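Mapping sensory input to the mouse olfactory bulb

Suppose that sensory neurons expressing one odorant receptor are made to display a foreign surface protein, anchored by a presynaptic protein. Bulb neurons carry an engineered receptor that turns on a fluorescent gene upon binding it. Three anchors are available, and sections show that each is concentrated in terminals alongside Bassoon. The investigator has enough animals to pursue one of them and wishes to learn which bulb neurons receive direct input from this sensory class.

The anchor should be chosen by whether it leaves known non-partners unlabeled. A synthetic Notch receptor responds to ligand on any membrane it touches, so a residue outside synapses may be enough to mark a bystander. In flies, neurexin, syntaxin, Dpr10 and DIP-gamma fusions can all label the wrong neurons while appearing presynaptically enriched. Staining misleads in the other direction too, since a syndecan fusion can be visible along axons and still trace selectively.

First, include synaptobrevin and syndecan among the candidates. The ligand's extracellular domain goes after the transmembrane segment of the former or at the amino terminus of the latter. Pair them with a receptor targeted postsynaptically by neuroligin's intracellular domain.

Second, make errors visible. Keep the ligand in one sensory class, and confine the receptor to mitral and tufted cells across many glomeruli so that interneurons do not obscure the picture. A membrane-bound reporter lets each primary dendrite be followed to its glomerulus.

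Third, make the deciding measurement. Count labeled cells whose single tuft lies outside the donor glomeruli, and make the same count in animals lacking the ligand driver. Discard any anchor that exceeds this background. Tally cells with tufts in several glomeruli separately.

Fourth, compare correctly labeled cells with known cell numbers. Stain for tagged receptor before interpreting a gap, because low expression may hide real partners.

Fifth, vary the ligand dose. More ligand can reveal missed partners, but each dose needs its own non-partner count.

Finally, compare the anchors that pass, giving the fraction of bulbs in which each partner type appears. New connections remain candidates until electron microscopy or paired recordings confirm them.

Support for these two anchors comes from overexpressed constructs in a few fly glomeruli, and laboratories report mixed results. Neither should be trusted in mice until it has passed the third step there.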